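Repeated measurements reveal only the variation that is allowed to occur between them.

Consider a bead carrying opposing motor proteins, held against a microtubule by a laser trap. It may pull the same way again and again, probably because the same patch of motors keeps facing the track. Let it tumble and set it down afresh, and it may reverse. All those pulls sampled just one placement.

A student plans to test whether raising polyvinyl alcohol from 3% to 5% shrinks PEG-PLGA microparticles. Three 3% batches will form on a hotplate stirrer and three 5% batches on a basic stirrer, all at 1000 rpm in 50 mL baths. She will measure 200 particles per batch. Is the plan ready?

Each group repeats within a single setup, so its consistency cannot show how much that setup contributes. The cases match in logic, though not in mechanism.

| Trapped bead | Microparticles |
|---|---|
| One placement | One stirrer |
| Consistent pulls | Consistent batches |
| Direction credited to the whole bead | Size credited to the recipe |
| Tumbling and retesting | Swapping stirrers |

She could therefore report a false surfactant effect or miss a real one.

The plan needs changing. Stirrer model alone can shift diameter by about a third, though evidence is sparse and the direction unpredictable. Equal settings, agreeing batches and speed-scaling arguments cannot dismiss it. She should use one stirrer, vessel, bar and needle, or make both formulations on both stirrers and fit log(mean diameter) = formulation + stirrer + interaction, with batches as replicates.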